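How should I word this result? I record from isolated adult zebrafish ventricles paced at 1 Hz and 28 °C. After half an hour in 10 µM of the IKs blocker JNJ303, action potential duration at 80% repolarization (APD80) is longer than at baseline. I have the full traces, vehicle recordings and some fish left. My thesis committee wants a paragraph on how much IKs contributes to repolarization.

Best answer: That prolongation is probably off-target. JNJ303 is potent on the human IKs channel, but its IC50 on zebrafish Kv7.1/KCNE1 exceeds 100 µM, so your dose barely blocks it. Make two checks before crediting IKs.

First, reopen your traces, average about ten beats, and subtract the duration at 25% repolarization from APD80 for each heart. Compare the change with time-matched vehicle recordings. IKs block should lengthen this late interval, APD80 − APD25. Expect JNJ303 to lengthen APD25 instead, which pushes APD80 out without detectably slowing late repolarization.

Second, block IKr in fresh hearts with 10 µM E4031 for 30 minutes. Confirm a stable baseline, then add JNJ303 with E4031 still present. Repolarization now depends more on IKs, so a true IKs effect should grow. Expect roughly a doubling with 100 µM chromanol 293B, which does block the fish channel, and no clear increase with JNJ303.

Meanwhile, write: "JNJ303 prolonged APD80, but this effect cannot be assigned to IKs." Its real target is unknown. These patterns rest on few hearts, so run chromanol alongside it.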